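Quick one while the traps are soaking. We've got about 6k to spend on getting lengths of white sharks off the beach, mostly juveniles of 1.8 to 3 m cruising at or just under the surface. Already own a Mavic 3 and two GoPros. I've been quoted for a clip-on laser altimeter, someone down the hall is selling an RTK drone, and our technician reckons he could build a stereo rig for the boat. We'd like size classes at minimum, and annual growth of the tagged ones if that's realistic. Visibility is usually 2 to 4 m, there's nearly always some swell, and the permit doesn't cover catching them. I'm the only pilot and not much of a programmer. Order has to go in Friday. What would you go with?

I'd order the laser altimeter for the Mavic 3. It measures height above the water directly, suits a lone pilot and should give you useful size classes. Before Friday, get the supplier to confirm that it fits your exact model without blocking sensors, reads reliably over seawater at 20 to 40 m, and logs time and tilt to a simple CSV. Spend the remainder on batteries, a polarising filter and field days.

Start at about 25 m with the main camera straight down. Keep frames where the shark is straight, centred and nearly at the surface, and aim for three separate passes. Take the median laser height over a second or two around each frame, and photograph a floating 2.5 m pole every session. Laser error over water can exceed the specification and matters less higher up, so try 35 m too, and switch if the pole repeats better and your wide lens still shows tail tips clearly. MorphoMetriX is free and handles the measuring without programming. Photograph a GPS clock each day so you can match images to the log.

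I'd plan on roughly 5% uncertainty until your repeats show otherwise, which supports classes about half a metre wide. Depth makes sharks read short, by about 3% per metre from 25 m. Juveniles grow very roughly 20 to 35 cm a year, so one animal's annual growth will be marginal. Average growth across several tagged sharks, or individual growth over two to three years, is more realistic.

I'd pass on the RTK drone, since precise positioning still leaves you working out where the sea surface is in tide and swell. Stereo removes the depth problem, but in 2 to 4 m visibility you'll rarely see a whole shark clearly in both cameras. It only wins on clear days with sharks that tolerate the boat, so let your technician try it cheaply with the GoPros as a cross-check.

If the supplier can't confirm performance over water, hold on to the money. The Mavic alone can give broad size classes if you photograph the pole at the same height on every flight.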